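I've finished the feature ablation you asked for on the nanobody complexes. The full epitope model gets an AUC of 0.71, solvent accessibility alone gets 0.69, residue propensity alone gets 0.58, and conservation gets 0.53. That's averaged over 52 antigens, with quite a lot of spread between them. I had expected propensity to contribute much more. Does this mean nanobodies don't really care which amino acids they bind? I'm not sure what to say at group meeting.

No, it means that amino acid identity alone is a weak predictor of where they bind, which is also true for conventional antibodies. Your numbers look reasonable. An individual nanobody can lose binding after a single substitution, but different nanobodies need different residues, so much of that specificity averages out in one table.

Accessibility also gets a head start if you scored all residues, because buried ones are easy negatives. Conservation near chance is unsurprising, since antigens generally aren't under selection to preserve these interfaces.

Before the meeting, I'd do the following, in this order:

1. Repeat the evaluation on surface residues only, say above 10% relative accessibility with the nanobody removed. Accessibility will probably fall, and you'll see whether propensity helps choose among exposed sites.

2. Plot the full model's AUC minus the accessibility AUC for each antigen, and bootstrap those 52 differences for a 95% confidence interval. Pairing removes much of the spread and shows whether the 0.02 gain is convincing. Resample related antigens as groups.

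3. Refit the full model without propensity. Single-feature scores show what each can do alone, whereas dropping one shows what it adds.

4. Check where the propensity table came from. It should exclude your test antigens and, if you score all residues, keep buried ones in its background. Propensities summed over spatial neighbours get much of their power from surface versus core composition, so a surface-only background can weaken them, and a higher AUC needn't mean stronger binding preferences. For the surface-only evaluation, either background could win, so try both. A table derived from Fabs may also miss nanobody preferences.

If time is short, do the first two and use the paired plot as your main slide. Have a look at the best and worst few structures as well, since small epitopes give noisy AUCs, and apparent false positives may be sites for nanobodies nobody has solved yet.

At the meeting, you could say: "Accessibility alone gets nearly all of our performance, 0.69 against 0.71. Our propensity score is weak on its own, and I'm testing whether it adds anything among exposed residues." That's a useful result, because it sets the baseline any better model has to beat.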